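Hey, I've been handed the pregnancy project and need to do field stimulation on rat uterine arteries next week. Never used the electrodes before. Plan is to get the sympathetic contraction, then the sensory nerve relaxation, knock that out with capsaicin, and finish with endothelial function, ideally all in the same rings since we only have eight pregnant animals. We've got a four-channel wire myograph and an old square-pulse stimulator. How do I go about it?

Your order works in the same rings, but practice on nonpregnant rats first. Uterine arteries lose much of their sympathetic innervation by late pregnancy, so you need to know a weak response isn't your setup.

Mount four 2 mm rings in gassed Krebs at 37 °C, normalize, and check high potassium contraction and acetylcholine relaxation. Place platinum electrodes close on either side without touching. Start with 0.3 ms pulses at 8 Hz for 10 seconds, raising the voltage until the response levels off. Confirm that 1 µM tetrodotoxin abolishes it in practice rings, and shorten the pulses or lower the voltage if it doesn't, because you're stimulating muscle directly. Check the old stimulator on an oscilloscope with the electrodes in Krebs, since its output may sag under load. Bubbles on the electrodes mean electrolysis, so turn it down.

For sympathetic contraction, run 1 to 32 Hz in 10 second trains, about three minutes apart. Then add guanethidine (5 µM, 30 minutes), confirm the contraction is gone, and preconstrict to about 60% of maximum with phenylephrine, or U46619 if tone won't hold. Stimulate at 1 to 8 Hz for 30 seconds, allowing recovery between trains, as sensory relaxation is slow.

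Give two rings capsaicin (10 µM, 20 minutes) and two vehicle, wash for 30 to 45 minutes, then preconstrict and repeat. The vehicle rings separate desensitization from rundown. Relaxation that survives capsaicin may be nitrergic, which you can test with 100 µM L-NAME after the endothelial work.

Finish with acetylcholine (1 nM to 10 µM), then nitroprusside. Take your main endothelial result from the vehicle rings, and if they fade badly against the opening check, move that curve before stimulation. Don't pool in the capsaicin rings even if they look normal, since in rat mesentery capsaicin can suppress endothelial NO while prostanoids maintain the relaxation. Whether uterine arteries do this is uncertain, but you can check by comparing acetylcholine in capsaicin and vehicle rings contracted with 70 mM KCl in 10 µM indomethacin. Average rings within each rat and treatment, and keep gestational day consistent.

If the nerves seem silent, apply noradrenaline or CGRP to show the muscle can respond, and run a nonpregnant ring alongside. Clean the arteries lightly, because the nerves run in the adventitia and are easily stripped off.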